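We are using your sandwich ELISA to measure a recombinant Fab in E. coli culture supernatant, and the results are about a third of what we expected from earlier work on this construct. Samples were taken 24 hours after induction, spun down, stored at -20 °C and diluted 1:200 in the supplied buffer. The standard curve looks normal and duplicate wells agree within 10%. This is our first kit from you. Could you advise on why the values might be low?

With a normal curve and good duplicates, the likeliest explanation is that the kit responds differently to your Fab than to its standard, or measures something different from your earlier method. Fabs vary in how well the antibody pair recognizes them. Gels, A280 and single-chain detection can also count free light chain and its dimers, which are common in E. coli and are missed by assays requiring both chains. If the standard is whole IgG, you also need to account for the threefold difference in molecular mass.

The quickest check is one plate. Run a purified, intact preparation of your own Fab, quantified by A280, beside the kit standard. Add one supernatant at 1:50, 1:200, 1:800 and 1:3,200, plus a 1:200 sample spiked with a midrange amount of kit standard. If you can, include fresh supernatant and a retained sample from the earlier work.

If your purified Fab also reads about a third of its known concentration, use it as your calibrator from now on. If the dilution-corrected values rise as you dilute, or spike recovery is below about 80%, the assay is saturated or the medium is interfering. Saturation is more likely at 1:200, and the fix for both is to dilute until two successive dilutions agree within 20%. If fresh supernatant reads clearly higher than a frozen portion of the same sample, store single-use aliquots at -80 °C in low-binding tubes, and mix well after thawing.

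Should all of those pass, the supernatant probably does contain less Fab. Release from the periplasm varies considerably between cultures, so assay a periplasmic extract of the pellet too. If the Fab is there, harvest later or recover it from the cells. A nonreducing Western blot provides an independent check, with assembled Fab near 48 kDa and free chains near 25 kDa.

If the gap remains, please send us the lot number, raw absorbances, Fab species and details of your earlier method.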